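Saline rinsed through a mouse lung brings back only the loose cells that it reaches. After exposure to long mineral fibres, immune cell counts can be modest despite severe injury, possibly because congested regions release few cells. Whenever recovery varies within a sample, a single total blends what was present with what was collectable.

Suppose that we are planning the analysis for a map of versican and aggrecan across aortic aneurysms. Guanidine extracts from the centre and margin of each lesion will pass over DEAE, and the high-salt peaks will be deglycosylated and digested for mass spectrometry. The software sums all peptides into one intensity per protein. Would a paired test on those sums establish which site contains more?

Like the rinse, the peak samples only an eligible population, here molecules carrying glycosaminoglycans. Cleaved N-terminal G1 fragments are the uncollected cells, although they elute too soon instead of staying behind. A site with more proteolysis could seem depleted, and pairing cannot repair that.

In aneurysmal aorta, G1 gives less signal in this peak than in the extract, despite a roughly threefold gain for proteoglycans overall. C-terminal G3 tends to increase, so summing can bury both shifts. Reserve unfractionated extract from each site and run the paired G1 comparison there. For the peaks, group intensities into 50-residue bins, align them with the domain map, and report G1 and G3 separately.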